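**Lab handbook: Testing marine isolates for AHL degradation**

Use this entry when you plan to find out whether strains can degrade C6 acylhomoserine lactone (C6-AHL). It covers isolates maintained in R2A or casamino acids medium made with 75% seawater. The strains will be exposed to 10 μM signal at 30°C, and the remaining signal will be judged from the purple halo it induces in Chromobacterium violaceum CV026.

The customary screen adds AHL straight to the culture and treats a lost halo as degradation. Its flaw is that our two media can remove the halo within a day on their own, allowing inactive strains to pass. Use the following procedure, which detects bona fide degraders but has yet to be evaluated alongside the customary one.

1. **Grow each strain for 24 hours in its preferred medium.** The trouble is confined to the assay, so there is no reason to change how strains are isolated or grown.

2. **Pellet the cells and remove the medium thoroughly.** This is the essential step, because it keeps the medium away from both the signal and the biosensor.

3. **Resuspend in 0.5 mL of 1× phosphate-buffered saline (PBS) containing 10 μM C6-AHL.** Use a single mix so that all strains start with the same dose.

4. **Set up the same mix without cells.** Give it identical handling, since freshly diluted AHL would not show whether the signal lasts through the incubation.

5. **Shake overnight at 30°C, then test the supernatants on CV026.** The cells need this time to act on the signal.

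6. **Score only if the cell-free control has a strong halo.** Without that, blank wells cannot be interpreted. After a failed control, examine the AHL stock, buffer and biosensor, and repeat.

7. **Confirm hits, and enter other strains as "no activity detected."** Step 2 throws away previously secreted enzymes, so some active strains may be missed.

8. **Qualify any medium before assaying in it.** You may want culture supernatant, for example, to look for those secreted enzymes. Incubate 10 μM C6-AHL in sterile medium and in PBS for 24 hours at 30°C, and require similarly strong halos in replicate wells.

9. **Monitor every run done in medium.** Require a strong cell-free medium control and sample pH below about 7.5, since the control misses alkalinity caused by growth. If either requirement fails, use PBS.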